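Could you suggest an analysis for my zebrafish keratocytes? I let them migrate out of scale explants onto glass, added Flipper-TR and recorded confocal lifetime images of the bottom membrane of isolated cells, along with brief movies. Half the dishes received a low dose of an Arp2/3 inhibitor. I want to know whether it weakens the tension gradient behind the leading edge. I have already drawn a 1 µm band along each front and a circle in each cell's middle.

Replace those regions with distance profiles. Your band lies in a rim, 1–2 µm wide, that reads high even without protrusion. The likely source is unadhered membrane, whose lifetime on glass is about 0.25 ns above that of adhered membrane. Your whole gradient is only around 0.2 ns, so a cell that had lost it could still appear to have one.

1. Mark advancing and retracting sectors from the movies. A keratocyte's long axis usually lies across its path.
2. Bin lifetime every 0.5 µm from the nearest edge.
3. Cut both profiles where the pooled rear curve levels out, trying 2–3 µm first.
4. Fit τ(d) = a − G·d to each front, with distance d running from there to 10–12 µm, or to any earlier plateau. Keep that window for both treatments.
5. Compare G in ns/µm.

These limits are working estimates, so confirm that rear slopes are near zero. Thin keratocyte lamellipodia may blend both membranes farther in, so also check that G survives trimming another micrometre, and treat it as approximate.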